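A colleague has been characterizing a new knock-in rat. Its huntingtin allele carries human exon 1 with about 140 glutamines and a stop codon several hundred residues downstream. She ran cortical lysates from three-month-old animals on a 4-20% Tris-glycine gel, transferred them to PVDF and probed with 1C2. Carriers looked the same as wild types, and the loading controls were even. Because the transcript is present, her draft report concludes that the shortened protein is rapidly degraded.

The blot cannot yet support degradation. An allele like this may yield mainly an exon 1-sized product, and a long glutamine stretch does not guarantee that 1C2 will see it at native abundance. PVDF may also fail to retain it.

She should repeat the experiment with mEM48, initially at 1:50, on nitrocellulose. After confirming that the allele preserves the epitope just beyond the human proline-rich region, she should load sonicated whole lysate and keep the stacking region during transfer. This antibody can reveal aggregates there as well as soluble protein below.

On her gel, the place to look is around 50 kDa, despite the longer coding sequence. The same species can appear around 100 kDa on Tris-acetate, so an exon 1 transgenic lysate with a similar repeat is a better guide than the ladder. Any candidate band must be missing from wild-type rats.

This advice comes from mice, and even there laboratories disagree. She should test it by splitting one rat lysate across both membranes and both antibodies before revising her conclusion.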